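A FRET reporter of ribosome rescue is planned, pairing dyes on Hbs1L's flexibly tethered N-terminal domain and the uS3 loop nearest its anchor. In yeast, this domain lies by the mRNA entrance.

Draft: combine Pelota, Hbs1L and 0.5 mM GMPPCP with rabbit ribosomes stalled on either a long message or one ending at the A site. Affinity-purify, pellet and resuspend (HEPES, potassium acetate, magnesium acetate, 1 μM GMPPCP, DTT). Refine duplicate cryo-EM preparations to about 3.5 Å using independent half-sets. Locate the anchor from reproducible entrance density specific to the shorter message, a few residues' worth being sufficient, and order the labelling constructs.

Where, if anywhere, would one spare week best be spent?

Hbs1L first binds the stalled ribosome with Pelota and GMPPCP, then has to survive purification and pelleting. Could the drop to 1 μM nucleotide release it? That is possible, but it was loaded at 0.5 mM with a nonhydrolysable analogue, and the assembled complex should slow exchange. Loss of the GTPase body would also be obvious in the maps, so it is unlikely to misdirect the labelling.

The N-terminal domain has more freedom. While the body stays bound, it could dock at the entrance as in yeast, dock elsewhere, or remain mobile and average away. Seeing Hbs1L on the ribosome therefore does not establish where this domain is.

What else could appear at the entrance only with the shorter message? The long message runs through that region, whereas the short one leaves it vacant. A ribosomal protein tail or loop could settle there, as could a copurifying peptide or RNA fragment. Any of these could give exactly the difference being sought. Both samples contain Hbs1L, so comparing them does not tie the density to that protein.

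Could the map itself identify it? A few residues at 3.5 Å rarely provide a unique sequence assignment. Duplicate preparations and independent half-sets establish that a feature is reproducible, but the wrong occupant would reproduce too. The risk is that an unrelated fragment determines the uS3 dye position. Tethered Hbs1L might even give some FRET there, concealing the mistake.

I would spend the week on one matched short-message reconstruction using Hbs1L lacking its N-terminal domain, and hold the labelling order until it is read. The schedule is tight, but this directly tests the assignment, with Pelota and the GTPase body showing whether the complex still assembled.

If the entrance density disappears while those remain bound and local resolution is comparable, accept it as the probable anchor and order the constructs. If it persists, it cannot be assigned to the domain, and the uS3 loop should not be chosen from it.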